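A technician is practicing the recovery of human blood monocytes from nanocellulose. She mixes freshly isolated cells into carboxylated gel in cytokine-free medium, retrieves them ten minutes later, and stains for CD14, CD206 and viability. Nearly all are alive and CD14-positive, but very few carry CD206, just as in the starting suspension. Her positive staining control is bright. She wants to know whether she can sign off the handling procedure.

**When would gel chemistry explain low CD206?**
It matters when the gel must induce the marker over about six days without cytokines. Barely diluted 0.5% phosphorylated gel then gives roughly twice the positive fraction of carboxylated gel.

**Does that apply here?**
It does not, because ten minutes is too short for differentiation. Fresh monocytes normally carry little CD206, so the result is as expected.

**What should she do?**
She should keep her gel, compare recovered cell numbers with the input, and sign off if the yield meets her usual criterion.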